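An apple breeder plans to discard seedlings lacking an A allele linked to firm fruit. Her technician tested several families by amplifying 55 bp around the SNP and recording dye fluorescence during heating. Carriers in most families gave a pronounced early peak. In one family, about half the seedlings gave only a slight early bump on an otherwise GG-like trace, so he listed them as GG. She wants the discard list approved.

Keep those seedlings for now, as they may be carriers. When the A chromosome mismatches a primer, G can dominate the product and make AG look nearly GG. Limited evidence suggests that even a 5' mismatch suffices.

Run them again to rule out pipetting faults. Should the bump recur, place primers farther out and sequence some 500 bp from one such seedling, an obvious carrier and a GG control. Compare both original binding sites with the primers, end to end. If either site varies, switch to a newly validated assay and rescore before discarding anything.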